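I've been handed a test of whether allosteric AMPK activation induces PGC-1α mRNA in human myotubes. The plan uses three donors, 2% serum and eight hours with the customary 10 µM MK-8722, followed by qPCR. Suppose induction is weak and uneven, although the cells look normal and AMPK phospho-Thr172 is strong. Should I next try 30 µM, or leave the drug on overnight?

Both options escalate an exposure that I haven't shown the cells can tolerate. Damage builds with amount and time, until the assay describes an impaired system. Young liver flukes resume growing after long, heavy hydroxyurea treatment, yet their stem cells scarcely divide and may be dead. Looking well is poor evidence.

In muscle cultures without serum, an hour at 10 µM already lowers respiration with no apparent cell loss. My reassuring Thr172 band could therefore reflect AMP-driven activation. I can't say that stress would explain weak induction, but anything gained by escalating could be wrongly credited to the allosteric site.

I'll go downward instead, with 10, 3, 1, 0.3 and 0.1 µM, keeping the serum and the eight hours because either could move the threshold. Phenformin will provide the energy-stress comparison. I'll blot phospho-ACC and phospho-raptor, read increasing Thr172 as a caution, and check oxygen consumption. Then I'll repeat the qPCR in all three donors at the gentlest dose giving strong substrate phosphorylation with Thr172 near vehicle levels, likely 1 µM or less.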